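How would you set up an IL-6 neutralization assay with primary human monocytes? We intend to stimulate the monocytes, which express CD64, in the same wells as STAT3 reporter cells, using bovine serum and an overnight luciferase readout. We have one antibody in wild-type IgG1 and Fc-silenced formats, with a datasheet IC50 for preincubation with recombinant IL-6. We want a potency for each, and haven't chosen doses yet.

Best answer: Notice that your signal will be made on the spot, throughout the incubation, whereas the datasheet describes a single dose bound up before the cells saw it. An inhibitor probably has a harder time with a continuing source close to the responder, since it must capture each new molecule during a brief journey through a region of high concentration.

With monocytes feeding IL-6 directly to reporters, the datasheet could therefore steer you to doses that are too low, and the silenced antibody might seem inactive.

The precedent is IL-23 from THP-1 cells. There, Fc-silenced antibody needs about tenfold more than its soluble IC50, while wild-type IgG1 needs about the same as before. Tethering to the producers' CD64 seems to recover the lost potency and no more. Your cytokine and cells differ, so treat that as a possibility to cover in a pilot.

First measure both baselines by premixing with monocyte-conditioned medium. Provisionally allow baseline for wild type and 5 to 20 times baseline for the silenced format. Start about a hundredfold above the highest estimate, which means 100 nM for a 50 pM baseline, and make twelve threefold dilutions. Add antibody with the stimulus, and read when the antibody-free signal peaks. If the pattern carries over, only the silenced curve should move well to the right of its baseline.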